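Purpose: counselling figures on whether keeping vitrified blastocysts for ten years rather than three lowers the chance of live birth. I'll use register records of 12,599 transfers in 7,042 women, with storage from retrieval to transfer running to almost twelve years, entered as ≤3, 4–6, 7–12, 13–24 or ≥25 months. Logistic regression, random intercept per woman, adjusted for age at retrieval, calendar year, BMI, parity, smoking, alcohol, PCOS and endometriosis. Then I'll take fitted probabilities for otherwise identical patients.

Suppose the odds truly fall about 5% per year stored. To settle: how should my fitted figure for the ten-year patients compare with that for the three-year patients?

A regression with storage entered as categories fits one coefficient per band and knows nothing about where a transfer falls within its band. Three years is 36 months and ten years is 120 months, so both receive the coefficient for ≥25 months.

With the other covariates and the random intercept held equal, **my two fitted probabilities will be exactly the same**, whatever the true effect. Grouping would be tolerable for a broad comparison of short and long storage, but here it removes the very contrast I need.

The true odds ratio for ten versus three years would be 0.95 to the seventh power, or about 0.70. For illustration, a 35% chance of live birth at three years would fall to roughly 27% at ten. The model would give both patients one pooled figure, probably nearer the three-year value because very long storage is usually uncommon. That would falsely reassure the ten-year patients, and a larger register would not help.

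I will refit with storage as a continuous variable, keeping the adjustments and random intercept, and use a restricted cubic spline to check for curvature. I will then predict at 36 and 120 months and report the difference with its confidence interval. Before using this in counselling, I will count the transfers beyond about eight years, since if they are few, the ten-year figure will be imprecise and rest largely on the assumed shape of the curve.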